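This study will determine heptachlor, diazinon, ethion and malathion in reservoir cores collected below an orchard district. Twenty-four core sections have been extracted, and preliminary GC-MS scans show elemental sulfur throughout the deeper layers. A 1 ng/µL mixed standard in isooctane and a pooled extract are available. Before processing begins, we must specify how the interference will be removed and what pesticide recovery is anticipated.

Extracts will be refrigerated overnight with 10–40 mesh copper granules, dosed until further additions remain untarnished. The granules will first receive concentrated hydrochloric acid, followed by ultrapure water, methanol and dichloromethane, each applied three times. We anticipate losing only about 10–15% of each pesticide. The severe degradation associated with fine powder does not justify substituting tetrabutylammonium sulfite, which is no gentler overall than granules. As matrix performance is unestablished, we will verify recovery in both standard and spiked pool. Values well below 80% will prompt checks of particle size, residual acid and dose.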